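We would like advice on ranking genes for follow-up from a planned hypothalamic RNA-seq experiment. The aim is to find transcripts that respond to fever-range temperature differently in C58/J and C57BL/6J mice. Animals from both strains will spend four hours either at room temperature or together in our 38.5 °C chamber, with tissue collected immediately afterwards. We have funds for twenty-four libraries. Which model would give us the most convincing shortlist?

The usual first move is to fit strain, treatment and their interaction, then rank genes by the interaction. With your design, that list could mostly reflect unequal heating. Air at 38.5 °C brings C57BL/6J to about 39.5 °C but drives C58/J above 40 °C, even though C58/J is normally cooler. No model can cleanly separate genotype from an overshoot confined to one genotype.

Fix the exposure before collecting tissue. Expect C58/J to need a chamber about five degrees cooler, and verify this locally because the supporting evidence is narrow. At least three days after implanting transponders, try two or three mice at 33.5 °C. Check them every five minutes until steady, then at least every twenty. Raise the setting by 0.5–1 °C only if they stabilize under target, and lower it as any nears 40 °C. With your veterinarian's agreement, make 40.5 °C or distress the trigger for removal and cooling.

Once individuals of both strains hold 39.5 ± 0.5 °C throughout, run each strain at its own setting and publish both values. Then fit your interaction model, control the false discovery rate and rank the surviving genes by effect size.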